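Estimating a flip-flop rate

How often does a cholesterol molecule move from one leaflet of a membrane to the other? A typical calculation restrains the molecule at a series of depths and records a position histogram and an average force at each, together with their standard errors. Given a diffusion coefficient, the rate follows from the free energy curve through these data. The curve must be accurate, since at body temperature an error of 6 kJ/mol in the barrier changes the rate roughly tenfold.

When a Gaussian process supplies this curve, its noise must absorb model mismatch as well as sampling scatter. Standard errors cover only the scatter, and using them alone can drive the fitted length scale so low that the barrier becomes unreliable.

Therefore, treat four quantities as unknown: length scale, amplitude, histogram noise variance and force noise variance. Add each variance to its own block's diagonal in the joint covariance, and marginalize the window offsets. Sample all four using leave-one-out predictive probability and broad priors, then compute rates from the resulting profiles.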